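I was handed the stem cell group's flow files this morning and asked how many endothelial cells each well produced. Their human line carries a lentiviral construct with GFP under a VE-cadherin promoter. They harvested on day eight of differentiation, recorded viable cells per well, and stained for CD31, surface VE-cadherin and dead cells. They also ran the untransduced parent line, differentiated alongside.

I could simply count green events, but that would measure the construct's activity. Lentiviral reporters can fall silent while the native protein remains, so I might overlook real endothelial cells.

I'll therefore plot CD31 against VE-cadherin staining for all live singlets and take the double-positive population. Its fraction, multiplied by viable cells per well, gives my yield. Only then will I split it by GFP, with the parent line defining negative, and I'll keep both parts in the total. I don't know how many cells this reporter misses, so I'll measure that well by well.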